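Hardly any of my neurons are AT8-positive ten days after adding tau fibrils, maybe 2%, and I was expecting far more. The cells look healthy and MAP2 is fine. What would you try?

My first suspect is weak seeding from poorly fragmented fibrils. Sonicate a fresh aliquot just before use, keeping it cool, and compare your current dose with three and ten times as much, alongside a proven batch if possible. Add them around DIV 7 and avoid changing the medium for several days.

The neurons matter too. In wild-type cultures, 2% at ten days can be normal, so wait three weeks or use neurons expressing human P301S or P301L tau. If yours should be transgenic, confirm the genotype.

Run a known positive sample to check the AT8 stain. Methanol fixation or detergent extraction reduces soluble tau, which helps for counting inclusions but can hide diffuse or punctate staining in seeded P301S transgenic neurons. This varies between systems, so check unextracted, paraformaldehyde-fixed coverslips against unseeded ones. If seeding stays low, test the fibrils in tau biosensor cells, and if they fail there, switch batches or use brain-derived seeds.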